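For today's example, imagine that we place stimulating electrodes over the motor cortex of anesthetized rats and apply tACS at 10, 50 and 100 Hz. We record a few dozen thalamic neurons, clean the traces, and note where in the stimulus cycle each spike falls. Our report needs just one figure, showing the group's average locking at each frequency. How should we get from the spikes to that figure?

The standard tool is the phase-locking value, which treats every spike as a unit arrow and averages the arrows. Its weakness is that arrows pointing in opposite directions cancel, so a neuron firing at two phases half a cycle apart looks poorly locked. That matters when you stimulate the cerebellum of an anesthetized rat, especially at 80–125 Hz, where such thalamic responses are common.

But look at where our electrodes are. They sit over motor cortex, and with that placement two-peaked thalamic responses are rare, on the early evidence available. We also want only a group average, which an occasional cell of that kind would shift very little. The standard tool suits this job.

So, for each neuron at each frequency, express the spike phases θ in radians and calculate PLV = |mean(exp(iθ))|. Zero means no net preferred direction, and one means perfect alignment. Average those values across neurons, and plot the three means with error bars and spike counts. Read the highest mean as the strongest average locking among the frequencies we tested.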